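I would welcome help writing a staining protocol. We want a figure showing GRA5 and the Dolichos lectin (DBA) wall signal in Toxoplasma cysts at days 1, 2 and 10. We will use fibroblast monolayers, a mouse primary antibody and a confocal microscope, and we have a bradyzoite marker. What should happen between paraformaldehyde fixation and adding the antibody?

You will need to breach membranes while keeping a protein attached to one. Whenever a sample is opened up, its least secure components may escape, and how secure they are can differ between the conditions being compared. In yeast, a protein that clusters under mild heat can be missing from isolated granules, probably because lysis undoes the association, although it stays with them after severe heat.

For you, detergent does the opening and age is the changing condition. Losing GRA5 at just one age would give you a handsome figure of a relocation that never happened.

In these cysts, sensitivity is known to increase with maturity, and even 0.01% saponin strips GRA5 from many old ones if it remains during staining. After quenching with 0.1 M glycine, apply 0.01% saponin for 10 minutes and wash it away. Use no detergent in the block, antibodies, lectin or washes.

This will not give DBA staining at days 1 to 3, so identify those cysts by transmitted light and your marker. For the wall panels, run two more coverslips at every age: continuous 0.01% saponin reveals day-2 walls, and 0.2% Triton X-100 reveals day-1 walls.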